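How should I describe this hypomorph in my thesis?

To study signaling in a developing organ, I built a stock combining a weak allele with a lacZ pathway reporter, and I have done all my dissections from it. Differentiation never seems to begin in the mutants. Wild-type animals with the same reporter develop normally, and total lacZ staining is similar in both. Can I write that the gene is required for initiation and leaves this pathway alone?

Neither claim is secure yet, because every mutant you examined carries the reporter. Weakened tissue can be sensitive to an otherwise harmless insertion. In fly eyes, dpp-lacZ can convert poor furrow progression into apparent failure to initiate, even while total staining looks normal.

Breed mutants and controls, each with and without lacZ, ideally as siblings at one temperature. Score differentiation independently of lacZ. If it begins only in the mutants lacking the insertion, your reporter chromosome enhances the allele. Base your description, and an endogenous measurement of signaling, on the reporter-free animals.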